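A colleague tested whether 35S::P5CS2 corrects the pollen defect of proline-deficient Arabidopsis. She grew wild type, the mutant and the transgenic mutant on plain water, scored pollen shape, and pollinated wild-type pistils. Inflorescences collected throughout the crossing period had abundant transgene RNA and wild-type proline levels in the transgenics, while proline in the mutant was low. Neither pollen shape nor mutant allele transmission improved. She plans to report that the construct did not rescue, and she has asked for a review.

Her conclusion is sound. A negative result with this construct becomes misleading when expression fades around flowering and floral proline sinks to the mutant level. The flowers then never receive the supply being tested. In that case, watering with 100 mM NaCl twice weekly from the onset of flowering can restore proline and make the test informative.

Here, the RNA and proline were measured in inflorescences during the crosses, and both stayed high. The transgene was working at the relevant time, so salt has nothing to restore and there is no reason to repeat the experiment with it.

She should write up the comparison as planned, presenting the floral measurements beside the abnormal pollen fractions and transmission counts. Having both outcomes is useful because a normal-looking grain is not necessarily fertile.

Her claim should stay specific to this construct. Proline in a whole inflorescence need not reach the developing pollen, and a broader statement about all surrounding tissues would require a tapetum-specific driver. The report she proposes can go ahead.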